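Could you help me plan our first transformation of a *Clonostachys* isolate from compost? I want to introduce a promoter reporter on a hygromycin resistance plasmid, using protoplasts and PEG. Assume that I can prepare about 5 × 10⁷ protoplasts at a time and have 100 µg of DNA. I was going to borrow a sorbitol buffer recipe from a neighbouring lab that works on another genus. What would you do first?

Split one protoplast batch among mannitol, sorbitol and sucrose buffers, and see which produces the most transformants. A borrowed recipe can fail almost completely. In *Ilyonectria robusta* and *I. vredehoekensis*, 200 g/L mannitol gives tens of times more transformants than the same weight of either alternative. *Alternaria alternata* and several *Fusarium* species can do well in the usual sugars, so your isolate could go either way. Regrowth will not settle it, as *I. vredehoekensis* regenerates best on sucrose.

1. Find a hygromycin dose that stops your untransformed isolate.
2. Make three buffers at about 1.1 M sugar, using 200 g mannitol, 200 g sorbitol or 376 g sucrose per litre. Each litre also needs 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0). Warm the mannitol if it resists dissolving.
3. Prepare 40% PEG4000 in each buffer.
4. Suspend a third of the protoplasts in each buffer at 2 × 10⁷/mL.
5. For each sugar, set up two 200 µL aliquots with 10 µg plasmid apiece and one without DNA. This uses 60 µg.
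6. Chill on ice for 30 minutes, slowly add 1 mL of the matching PEG, and chill for another 30.
7. Halve every mixture between mannitol and sucrose TB3. This medium contains 3 g yeast extract and 3 g acid-hydrolyzed casein per litre, with 220 g mannitol or equimolar sucrose. Recover overnight, starting with 20 °C.
8. Embed in the corresponding TB3 with 9 g/L agar and your hygromycin dose.
9. Count colonies that keep growing on fresh selective plates, checking that the controls stay clear.

If everything fails, check protoplast survival and vary the PEG concentration. Otherwise, adopt the buffer and medium with the highest count for your reporter work.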